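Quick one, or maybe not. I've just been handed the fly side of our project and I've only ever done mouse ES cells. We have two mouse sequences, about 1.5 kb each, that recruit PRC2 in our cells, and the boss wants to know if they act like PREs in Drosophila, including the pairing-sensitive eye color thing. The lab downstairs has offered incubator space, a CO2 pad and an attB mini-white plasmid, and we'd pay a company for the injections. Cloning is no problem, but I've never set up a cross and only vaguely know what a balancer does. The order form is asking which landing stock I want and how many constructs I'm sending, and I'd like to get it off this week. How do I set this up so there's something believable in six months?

I'd send four constructs: your two sequences, a known fly PRE such as the Fab-7 or bxd PRE, and the empty reporter as a baseline. A neutral 1.5 kb fragment is a useful fifth. Order each into both attP40 (chromosome 2) and attP2 (chromosome 3), since PRE activity depends heavily on location. If money is tight, keep the first four and start with one site.

- Before ordering, confirm that the landing stocks have a white mutant background and that no insulator separates your insert from mini-white.
- Pay for screening and balancing, and allow two to three months. A balancer suppresses recovery of recombinants and carries a visible marker, so unmarked flies from a balanced stock are your homozygotes.
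- In month four, verify the inserts by PCR and cross homozygous males to white mutant virgins for heterozygotes. Have downstairs teach you virgin collection beforehand. Generations take about ten days at 25°C.
- Compare five-day-old females raised together, using photographs and pigment extracts. Paler or mottled homozygotes suggest pairing-sensitive silencing if the empty reporter darkens evenly. Darker ones don't exclude it, since mini-white alone can far more than double its pigment at some sites. Divide each line's heterozygote/homozygote pigment ratio by the empty reporter's at the same site, and look for scores clearly above one.
- Use the last two months for Polycomb mutant crosses, including reporter homozygotes, and H3K27me3 ChIP-qPCR.

Warn your boss that mammalian recruitment relies largely on CpG islands, which flies lack. A negative is plausible, and only interpretable where your positive control works.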